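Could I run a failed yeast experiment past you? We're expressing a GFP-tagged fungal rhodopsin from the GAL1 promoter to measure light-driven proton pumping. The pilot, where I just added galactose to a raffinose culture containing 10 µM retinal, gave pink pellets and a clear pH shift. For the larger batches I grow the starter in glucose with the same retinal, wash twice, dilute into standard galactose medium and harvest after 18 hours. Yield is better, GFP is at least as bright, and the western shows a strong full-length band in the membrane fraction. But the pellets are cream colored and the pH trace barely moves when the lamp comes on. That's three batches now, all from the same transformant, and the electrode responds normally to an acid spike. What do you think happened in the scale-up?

It looks as though you washed the retinal out just before the cells made the protein. Glucose represses GAL1, so the starter had essentially no opsin to bind it, and standard galactose medium contains none. In the pilot, retinal was present throughout induction. Opsin without retinal can still give bright GFP and a full-length membrane band, but it has no color and cannot pump.

For the next batch:

- Add 10 µM all-trans retinal from an ethanol stock along with the galactose, and omit it from the starter.
- Wrap the flasks in foil, and consider a second dose after 6 to 8 hours, since retinal degrades in culture.
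- Run a small flask without retinal alongside. A pink pellet only in the supplemented culture confirms the cause.

You may get an answer today if you have leftover cells or membranes. Add 10 to 20 µM retinal and leave them in the dark for an hour or two. Many microbial opsins will turn pink and regain activity, though failure is inconclusive because some are unstable without their chromophore.

If you were already supplementing the galactose medium, suspect degraded retinal or too little for the extra biomass, and try a fresh stock at 20 to 30 µM. Failing that, scale up the raffinose protocol unchanged, since you know it works.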